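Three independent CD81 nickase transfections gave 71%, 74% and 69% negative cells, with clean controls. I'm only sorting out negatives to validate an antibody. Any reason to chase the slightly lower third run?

No. Values of 69 to 74% are ordinary variation between transfections, and any of the three will give you plenty of negatives.

Sort from the healthiest culture, gating well clear of the dim cells, and recheck after expansion. Ideally, sort with an established CD81 antibody other than the one you're validating, or confirm the knockout by sequencing, so that the test isn't circular. Then stain the negatives and parental cells side by side.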